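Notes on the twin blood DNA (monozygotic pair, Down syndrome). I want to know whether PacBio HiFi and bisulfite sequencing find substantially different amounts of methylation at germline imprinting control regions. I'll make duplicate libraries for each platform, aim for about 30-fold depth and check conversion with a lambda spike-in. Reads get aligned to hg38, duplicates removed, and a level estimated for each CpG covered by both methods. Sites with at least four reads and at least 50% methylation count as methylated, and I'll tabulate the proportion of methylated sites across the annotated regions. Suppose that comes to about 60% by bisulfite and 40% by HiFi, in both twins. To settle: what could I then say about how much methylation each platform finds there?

Let's draw what we expect at an imprinting control region: one parental allele methylated and the other unmethylated. Our sites cluster near 50%, exactly where we put the cutoff. Trisomy 21 doesn't change that for the established regions on other chromosomes.

Now we add sampling. At 30 reads, a site's estimate has a standard deviation of roughly nine percentage points. A true half-methylated site passes about 57% of the time at exactly that depth, counting ties. On this rough model, average levels of 51% and 46% would give our 60% and 40% pass rates. Differences in depth, tie handling or HiFi's model-based scoring could shrink the required gap further.

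Could both twins agreeing rescue the comparison? A small platform bias would repeat in both, so it cannot. The lambda control checks conversion but leaves this amplification untouched.

So we can say that more sites cross the cutoff by bisulfite, but we cannot claim substantially more methylation. Most likely, both platforms find about half, within a few points. We should compare continuous levels at matched CpGs, average them by region, and phase the HiFi reads to check for one methylated and one unmethylated allele.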